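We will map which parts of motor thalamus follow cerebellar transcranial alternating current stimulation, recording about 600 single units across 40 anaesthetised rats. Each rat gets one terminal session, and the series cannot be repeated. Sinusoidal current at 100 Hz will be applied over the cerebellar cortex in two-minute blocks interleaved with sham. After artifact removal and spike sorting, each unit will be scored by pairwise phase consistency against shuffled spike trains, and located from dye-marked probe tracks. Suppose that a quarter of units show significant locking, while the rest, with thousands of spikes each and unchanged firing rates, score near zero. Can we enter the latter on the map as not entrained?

Let's start with what a score near zero excludes. Pairwise phase consistency is not biased by spike count, and thousands of spikes make it precise, so sparse sampling is not our problem. Unchanged rates tell us little about entrainment, since spikes can be retimed without being added.

Next, stimulation and sham differ in that only stimulation brings an artifact to remove. Could cleaning delete precisely the locked spikes? Substantial deletion should lower the measured rate, so unchanged rates argue against that as a general explanation. But modest losses at particular phases could mask weak locking or manufacture it. The positive quarter therefore doesn't automatically prove that our pipeline detects real entrainment.

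Then we have to ask whether positive and negative units differ in how they respond. Our statistic measures concentration around one preferred phase. Cerebellar cortex is folded, so differently oriented neurons are polarised on opposite half-cycles. A thalamic cell receiving both influences could fire at two opposite phases and score zero however many spikes we collect. Anaesthetised thalamic cells also burst, with intervals of a few milliseconds. Our cycle lasts only ten, so even a burst with a locked onset can scatter its spikes around it. Bursting varies with nucleus and anaesthetic depth, which means this dilution could draw a convincing anatomical boundary. Shuffling cannot restore structure that the statistic has already cancelled.

So we should not enter these units as not entrained on that score alone, as we risk mapping firing pattern instead of responsiveness. Both remedies are analytical, provided we keep the raw broadband signal and stimulus waveform from every rat. We should test full cycle histograms for any departure from uniformity, counting each burst once at its onset, and pass synthetic spikes of known locking, added to the raw traces, through cleaning and sorting to establish our detection limit. Units that remain flat can be mapped as showing no locking above that limit at 100 Hz under this anaesthetic.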